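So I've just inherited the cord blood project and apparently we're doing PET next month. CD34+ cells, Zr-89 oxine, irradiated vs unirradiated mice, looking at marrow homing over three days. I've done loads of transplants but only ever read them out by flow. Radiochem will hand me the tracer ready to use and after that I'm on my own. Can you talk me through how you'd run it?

Run your usual transplant, adding deferoxamine so that released ⁸⁹Zr is mostly excreted. Otherwise it binds bone and mimics homing on PET. Do a labeling pilot first, because it's hard to get enough signal from scarce CD34+ cells without damaging them.

- Try roughly 5, 15 and 40 kBq per million cells. Label for 20 minutes in protein-free PBS, wash two or three times in medium, and check viability, retention, CXCL12 migration and colony formation against unlabeled cells, with and without deferoxamine.
- Scan a tube containing the activity you expect in one femur to confirm you can detect it.
- Assuming NSG mice, give about 2 to 2.5 Gy the day before, with five per group. Split one pooled cell batch across both groups, aiming for 0.5 to 1 million cells each, and measure syringes before and after injection.
- Give deferoxamine at 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs.
- Acquire PET/CT at 2, 24, 48 and 72 hours, allowing 30 to 60 minutes each. Expect lungs first, then liver, spleen and marrow.
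- Finally, gamma count flushed marrow and bone separately, and run human CD45/CD34 flow. Report percent injected dose per femur, since irradiation changes cellularity.

Some bone background remains, so add a couple of cell-free tracer controls per condition. Keep a few transplanted mice off deferoxamine to estimate what it removes and check by flow whether iron chelation alters homing. If PET is too faint, gamma counting and flow will still answer the question.

Get the injections on your animal approval and book radiation safety training now, including shielding, cage waste and permission to run radioactive samples on the cytometer.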